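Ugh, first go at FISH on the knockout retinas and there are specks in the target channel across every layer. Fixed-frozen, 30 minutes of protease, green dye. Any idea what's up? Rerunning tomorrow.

Specks across every layer in green are most likely autofluorescence, which is strong in fixed retina. Before rerunning, look at today's slide in an unused channel. If the same specks show up there, or in an unstained section, that's your answer. Move the target to a far-red dye, which is worth doing tomorrow anyway.

Next is nonspecific amplification, often from overdigestion or sections drying out. Thirty minutes can be harsh on retina, especially if the nuclei look ragged or hollow. Try 15 minutes alongside 30, keep sections wet and wash thoroughly. If you're using a tyramide dye, dilute it about twofold further. Specks on bare glass suggest precipitate, so use fresh buffer and spin down the dye.

The signal could also be real. Many knockouts still make a transcript lacking just one exon, and a probe covering the rest will bind it. Compare the probe's target region with your deletion tonight, since rerunning won't fix that. You'd need a deletion-specific assay such as BaseScope. If the knockout is conditional, cells without Cre should keep their signal too.

Tomorrow, run wild type beside knockout, with positive and negative control probes and a no-probe section, all imaged identically. Specks with the negative probe mean background, while a clean negative with specks in the knockout points to residual transcript or off-target binding.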